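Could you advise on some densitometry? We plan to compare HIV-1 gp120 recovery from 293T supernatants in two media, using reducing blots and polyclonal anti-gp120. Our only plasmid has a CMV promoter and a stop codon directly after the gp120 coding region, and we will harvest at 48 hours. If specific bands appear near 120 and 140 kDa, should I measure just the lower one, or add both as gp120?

Adding bands assumes that they share an identity. That goes wrong when a different form is present and the test meant to distinguish it fails to respond. With full-length Env, an anti-gp41 cocktail can stain free gp41 well but overlook uncleaved gp160 near 140 kDa, so that probable precursor gets counted as gp120.

For that to happen, though, the cells must make gp160. Your reading frame ends before gp41 begins, so they cannot. Specific bands in that range are reasonably read as differently glycosylated gp120, and dropping one would discard real product, perhaps unequally between media.

Take your second option. Use an unsaturated exposure, subtract background, add the two intensities, and compare the totals as gp120.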